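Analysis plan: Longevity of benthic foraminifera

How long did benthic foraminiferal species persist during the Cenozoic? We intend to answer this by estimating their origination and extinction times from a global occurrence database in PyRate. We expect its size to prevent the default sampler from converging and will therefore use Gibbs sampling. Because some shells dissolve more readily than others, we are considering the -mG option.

We will begin without -mG. For some large brachiopod and bivalve genus compilations in PyRate v3, including it produces sporadic jumps far into Gibbs runs, whereas excluding it closely reproduces Metropolis-Hastings times and preservation rates. Foraminiferal species may be vulnerable too, so we will screen complete traces and compare ten age-randomised replicates' preservation rates, bin by bin, before combining them. We will report longevities as estimates that ignore preservation differences among species. The option will stay off unless long, independent chains that include it reach the same answer.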